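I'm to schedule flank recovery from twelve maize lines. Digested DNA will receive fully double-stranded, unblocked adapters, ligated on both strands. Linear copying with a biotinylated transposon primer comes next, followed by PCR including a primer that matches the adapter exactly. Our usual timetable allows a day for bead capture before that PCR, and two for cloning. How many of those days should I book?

A few targets will be competing with a vast number of fragments that one general primer can copy from both ends. Such numbers sometimes mislead. With a highly degenerate walker allowed only a few permissive cycles after linear copying, the bands are junctions, probably because background requires two improbable primings and a junction only one. There, limiting those cycles does the purifying.

But that advantage needs the general primer to fail nearly every time. Mine has a perfect site on both ends of every ligated fragment, and works in every cycle. Squaring a probability close to one buys nothing, so counting fragments is a fair guide, and adapter-to-adapter products would swamp an unselected reaction.

I'll book all three days, capturing and washing the biotinylated strands before amplifying and cloning as usual.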